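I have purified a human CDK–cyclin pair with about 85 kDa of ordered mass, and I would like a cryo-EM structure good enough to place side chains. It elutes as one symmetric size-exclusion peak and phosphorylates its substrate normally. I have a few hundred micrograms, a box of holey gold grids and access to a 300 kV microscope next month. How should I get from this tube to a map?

Most people would freeze in plain buffer and optimise ice thickness. However, these complexes can lie almost entirely in one orientation, probably against the air–water interface, which smears the map along the viewing direction. Size exclusion cannot predict this. Tilting only partly repairs it, and detergent often demands several times more protein.

If your complex or a close relative shows such bias, obtain the lysine-rich, 21-residue cryo-EM additive peptide resembling cyclin B1's amino terminus before freezing.

1. Dilute to 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂.
2. Add 200 µM peptide on ice, reserving an untreated aliquot.
3. Apply 4 µL to plasma-cleaned R1.2/1.3 gold grids at 5 °C and 100% humidity. Blot for 1–2 seconds and plunge.
4. Screen at least 500 movies per condition, comparing angular distributions and directional resolution in 3D. Evidence for the additive is limited, so this check matters.
5. Collect generously at 300 kV, using only grids with broad coverage and unstreaked density.

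Finally, check whether any unexplained density could be the peptide.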